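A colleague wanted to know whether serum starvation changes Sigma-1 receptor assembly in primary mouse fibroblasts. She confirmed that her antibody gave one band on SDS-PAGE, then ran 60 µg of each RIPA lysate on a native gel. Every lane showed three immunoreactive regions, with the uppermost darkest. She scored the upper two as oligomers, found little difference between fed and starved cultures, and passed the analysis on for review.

The conclusion should wait, because the darkest region may not be receptor. At this load, RIPA lysate can produce a high band that is just as strong in knockout cells. Specificity after denaturation does not guarantee specificity on a native gel, where the antibody meets different epitopes and complexes. Adding a large, constant background to every lane would inflate the oligomer fraction and shrink any effect of starvation. The analysis should be redone as follows.

1. Run wild-type and receptor-knockout fibroblast lysates on the same native gel, and accept only regions missing from the knockout. This is the deciding control.
2. Compare about 25 and 60 µg per lane. The lighter load should reduce top background, though real bands also fade. The heavier load helps reveal weak oligomers, but is usable only while the regions remain distinct.
3. Expose living fibroblasts to the antagonist BD-1047 at 2 µM for three hours. The middle region should strengthen markedly as the lower one weakens.
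4. If these checks agree, label the top as non-specific, the middle as oligomers and the bottom as protomers, which may include dimers.
5. Measure the middle (O) and bottom (P), and calculate O/(O+P) and P/(O+P) for each lane. Do not normalise to a separate denaturing blot, since antibody reactivity appears to differ between formats.
6. Compare these fractions across independent fed and starved cultures.

She can reanalyse her existing images without the top region today, provided she marks the result as provisional. The evidence for this pattern comes from a single cell line, antibody and buffer system, and her fibroblasts could differ. Large assemblies can be real in milder detergents, so a buffer change would require another knockout comparison. Even the corrected fractions will describe only what survived extraction, without establishing subunit numbers or proportions inside the cells.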